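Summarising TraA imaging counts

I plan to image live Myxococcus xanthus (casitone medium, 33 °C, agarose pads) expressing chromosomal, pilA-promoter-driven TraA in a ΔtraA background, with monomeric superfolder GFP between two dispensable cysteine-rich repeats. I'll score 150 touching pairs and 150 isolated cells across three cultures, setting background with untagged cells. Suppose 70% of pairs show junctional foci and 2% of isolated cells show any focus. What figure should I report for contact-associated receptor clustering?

The obvious figure is 70% of touching pairs, or 105 of 150, against 2% of isolated cells, or 3 of 150. Even allowing for two cells per pair, unrelated foci would appear in only about 4% of pairs, and fewer still would happen to lie at the junction.

Could the GFP itself be sticking the receptors together? It would have to bind strongly enough to hold fusions together across a junction, while barely clustering them on a lone cell. Monomeric superfolder GFP has its already weak dimer interface disrupted, which makes that very unlikely. Your isolated cells also carry the same fusion under the same promoter and almost never show foci, so there is no sign of general aggregation.

The straightforward reading therefore holds. Report that **70% of touching pairs showed junctional TraA foci, compared with 2% of isolated cells showing any focus**, and give the three culture values alongside to show reproducibility.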